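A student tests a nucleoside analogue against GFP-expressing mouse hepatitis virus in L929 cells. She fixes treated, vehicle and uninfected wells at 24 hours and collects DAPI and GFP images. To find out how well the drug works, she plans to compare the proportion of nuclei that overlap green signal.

**Which infected cells could she miss?**

She could miss dying syncytia, which rapidly lose GFP yet can remain attached. Their nuclei would count as uninfected, probably most often in vehicle wells, understating the drug's effect.

**How can she find them?**

She should group closely spaced nuclei using DAPI alone, choosing distance and size cutoffs that capture hand-marked syncytia but almost nothing in equally dense uninfected wells.

**What should she report?**

She should give syncytia alongside GFP area and cell number. A convincing antiviral lowers the first two and preserves the third.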